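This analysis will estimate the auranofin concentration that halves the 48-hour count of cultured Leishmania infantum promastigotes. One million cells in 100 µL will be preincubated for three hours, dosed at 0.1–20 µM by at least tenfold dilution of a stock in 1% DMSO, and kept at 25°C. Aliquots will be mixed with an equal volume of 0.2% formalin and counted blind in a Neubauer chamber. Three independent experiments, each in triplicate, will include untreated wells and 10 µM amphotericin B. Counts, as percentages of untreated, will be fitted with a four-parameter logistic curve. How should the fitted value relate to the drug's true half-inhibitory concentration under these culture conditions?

The fitted value should be a sound estimate of auranofin's true half-inhibitory concentration under these conditions, within ordinary counting and between-experiment error. The untreated wells lack DMSO, so any solvent toxicity would be credited to the drug and lower the estimate. However, diluting a 1% stock at least tenfold leaves no more than 0.1% DMSO, well below the roughly 1% or more at which promastigote growth typically begins to suffer. The fall in counts can therefore be attributed to auranofin. The formalin dilution is common to all wells and cancels on normalisation, while amphotericin B confirms that the assay detects inhibition. We will report the concentration with its confidence interval across the three independent experiments.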